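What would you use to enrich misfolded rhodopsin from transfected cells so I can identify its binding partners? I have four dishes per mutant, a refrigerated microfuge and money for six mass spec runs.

I'd immunoprecipitate with the 1D4 antibody and elute with 1D4 peptide, which keeps most antibody out of the sample. It recognises the extreme C terminus regardless of folding, so enrichment for misfolded protein relies on your mutants being mostly misfolded. If that end is altered or tagged, use an N-terminal antibody or the tag.

Assuming 10 cm dishes, lyse each in 0.5 to 1 ml PBS with 1% dodecyl maltoside, protease inhibitors and 10 mM N-ethylmaleimide for an hour at 4°C. Clear at 16,000 g for 20 minutes, then mix with 25 µl covalently coupled beads for two hours. Wash four times in 0.1% detergent and elute twice with 200 µM peptide. Run eluates briefly into an SDS gel and submit the slices.

Spend the six runs on three independent transfections of your best mutant and three empty-vector controls. Use wild type as the comparator instead if misfolding-specific partners matter most, then check hits across the other mutants and controls by western.

First, use one dish to blot the pellet, input, unbound and eluate, without boiling, which aggregates rhodopsin. Calnexin is a useful positive control. If partners wash off, crosslink cells with 1 mM DSP for 30 minutes and quench with Tris. If most rhodopsin pellets, analyse washed pellets against matched controls instead.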